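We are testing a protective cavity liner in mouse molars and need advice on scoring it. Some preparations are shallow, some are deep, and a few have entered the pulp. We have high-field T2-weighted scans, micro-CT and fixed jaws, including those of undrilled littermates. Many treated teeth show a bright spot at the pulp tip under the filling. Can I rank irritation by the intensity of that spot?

That ranking could make your worst teeth look best. In young rats, healthy horns are already bright, advancing inflammation widens the bright area without detectably raising its peak, and severely inflamed pulp at an exposure darkens. First map normal brightness in your undrilled littermates and establish cavity depth by micro-CT. Then follow each pulp through neighboring slices. Call brightness limited to the horn indistinguishable from normal, wider brightness possible spreading inflammation, and darkness at an exposure possible severe inflammation. Transfer to drilled mouse teeth is unproven, so check these categories against histology, which you also need for mild irritation.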